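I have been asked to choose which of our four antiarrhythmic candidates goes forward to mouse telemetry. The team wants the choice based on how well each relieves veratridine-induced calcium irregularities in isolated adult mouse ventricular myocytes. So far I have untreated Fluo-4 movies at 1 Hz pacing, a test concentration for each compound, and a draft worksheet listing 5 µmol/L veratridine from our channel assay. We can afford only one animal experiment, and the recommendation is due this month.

My ranking will only mean something if the cells can still be rescued. At 5 µmol/L I expect irreversible overload, which would make good and useless compounds fail alike. A clamped cell has its voltage and sodium controlled. Mine will take on extra sodium every second, shifting sodium/calcium exchange toward calcium loading, so very little channel modification should suffice.

1. I will load 1 µmol/L Fluo-4 AM for 30 to 60 minutes, pace about 10% over threshold, and acquire at least 20 frames per second in dim light. Only steady cells without spontaneous peaks qualify.

2. Before touching any candidate, I will pilot 20 nmol/L veratridine, which is 250 times below the worksheet value. Extra transients should appear within minutes. Drift toward hypercontracture means reducing it, and continued regularity means a small increase. This starting point has no full dose-response curve behind it, so I must confirm that events persist and cells survive for an entire run. Then I will fix that dose for all four compounds.

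3. Each cell will get baseline, veratridine, veratridine with one candidate, and veratridine again, for more than two minutes apiece.

4. I will capture each final 50 seconds uninterrupted, alongside the stimulus log, and tally peaks that the stimulator did not trigger.

5. Each candidate's score will be 1 − (mean tally with candidate)/(mean tally in veratridine alone), using the same cells for both terms. Partial suppression counts, but I will distrust it unless events come back on removal, since a fading cell could otherwise win the contest.

6. Ranolazine at 10 µmol/L will be my positive control, and each candidate will be tested alone on normal transients.

I will recommend the strongest reversible suppressor that spares normal beats. Calling it a selective late current blocker must wait for separate measurements of late current, peak current, and exchange.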